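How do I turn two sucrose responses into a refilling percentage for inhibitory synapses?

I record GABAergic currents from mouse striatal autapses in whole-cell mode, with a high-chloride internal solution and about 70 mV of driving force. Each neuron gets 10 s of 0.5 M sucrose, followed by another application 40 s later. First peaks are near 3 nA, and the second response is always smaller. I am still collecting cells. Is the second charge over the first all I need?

That ratio can mix refilling with a change in your recording. Sucrose can raise access resistance, so more voltage is lost across the pipette during the second response. It may roughly double at your interval, but the evidence is thin, so find out in your own cells.

With complete refilling, the peak ratio would be about 1/(1 + I × ΔR/V), where I is the first peak, ΔR is the rise in uncompensated resistance and V is the driving force. At 3 nA and 70 mV, an extra 7 MΩ gives 0.77. Charge usually suffers less.

1. Most importantly, give a 5 mV hyperpolarizing step about 100 ms before each application. Divide the step by the peak capacitive current to get the resistance. Checks at the beginning and end of a recording can miss a rise that reverses.

2. Decide on exclusion limits now, and use series resistance compensation if it stays stable. Tabulate both resistances and their ratio for each group.

3. Work out I × R for each response, with R the uncompensated resistance. If this is a noticeable share of V, replace every sample with I/(1 − I × R/V), using magnitudes. Only then subtract the plateau and integrate. Show this as a sensitivity check, because it assumes a linear conductance and ignores dendritic clamp errors and resistance changes during the application.

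4. Plot recovery against I × ΔR. If it slopes downward, reduce the currents with a partial block by a slowly dissociating GABA-A antagonist and see whether the ratio climbs.

5. Record any comparison groups identically and verify similar resistance changes. Even matched changes penalize the group with larger currents.

Label your number relative recovery of sucrose-evoked charge at 40 s. To claim a percentage refilled, you would also need to show full depletion and exclude persistent desensitization and a shifted chloride gradient.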